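## A narrow window for peracetic acid

In negative-mode MALDI imaging of mouse liver, kidney and at least one tumor type, adding 5 mM peracetic acid to sprayed norharmane raises salicylate signal over plain matrix. With salicylate spotted on sections, the gain is roughly 1.5- to 3-fold, while 1 mM does little and 10 mM loses the whole gain. In kidney and tumor, 10 mM cuts signal to half that of plain matrix or less.

A usual wide screen, such as 1, 10 and 100 mM, would skip the benefit and lead you to reject a useful additive.

Adding 5 mM also raises salicylate signal in these tissues from aspirin-dosed mice. The exact peak and width of the window are unknown.

## Spraying the matrix

By default, add 5 mM peracetic acid to 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid. Workable spray settings are 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with 2 mm track spacing.

## What the crystals tell you

Crystals on tissue are smallest and look most even at 5 mM. This probably contributes to the gain, although the additive could instead act on ionization chemistry and change the crystals as a side effect. Inspect the coating to confirm that it is even enough for your pixel size, but choose the concentration by reproducible signal.

## Confirming the dose on your tissue

Dry equal droplets of 1 mM salicylate on adjacent undosed sections. Spray fresh matrix with or without 5 mM peracetic acid, ideally in three separate sprays each, and compare raw intensity at m/z 137.02.

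If 5 mM beats plain matrix beyond the scatter, use it and control the dose closely. If it does not, check the strength of your peracetic acid stock, then try 2, 3.5 and 7 mM, keeping plain matrix if none helps.

## Other analytes and matrices

The benefit is unproven for other analytes, matrices, matrix strengths and positive mode, so do not assume that 5 mM helps or is harmless there. Start by screening close steps, such as 2, 3.5, 5 and 7 mM, against plain matrix. Take the lowest dose that gives the full gain, and keep plain matrix if none wins.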